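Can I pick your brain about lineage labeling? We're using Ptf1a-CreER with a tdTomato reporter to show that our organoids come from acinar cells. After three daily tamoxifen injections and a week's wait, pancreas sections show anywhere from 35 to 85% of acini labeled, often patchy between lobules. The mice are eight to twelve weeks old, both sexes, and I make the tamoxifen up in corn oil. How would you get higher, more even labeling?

I'd suspect uneven tamoxifen delivery first. Make it fresh at 20 mg/ml, shake at 37°C protected from light until no crystals remain, and warm it before dosing. Dose by weight, and pause before withdrawing the needle to limit leakage.

Then increase exposure to five daily injections of 75 to 100 mg/kg. If that stays patchy, try gavage at 150 to 200 mg/kg on three alternate days, as your animal protocol allows, monitoring weight. Keep the week's wait.

Pilot three or four mice, including both sexes, and score tdTomato among amylase-positive cells across head, body and tail. Around 80 to 90% is a reasonable target.

Save a piece of each donor pancreas to compare with its organoids. Sorting tdTomato-positive cells also helps, since unlabeled organoids could still be acinar-derived.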